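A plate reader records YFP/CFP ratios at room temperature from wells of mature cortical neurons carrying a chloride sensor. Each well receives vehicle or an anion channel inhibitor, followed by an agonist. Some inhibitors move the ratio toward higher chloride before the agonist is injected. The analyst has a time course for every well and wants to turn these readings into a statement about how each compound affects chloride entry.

Repeat the inhibitor additions in about 8 mM external chloride, with gluconate as the replacement. The reason follows from how the signal arises.

Both chloride and protons quench YFP, so one ratio has two possible drivers. Passive chloride entry is approximately proportional to g × (Vm − ECl), where g is chloride conductance, Vm is membrane potential and ECl = 59 × log10([Cl]in/[Cl]out), in millivolts.

Assuming that a blocker must reduce entry treats Vm as fixed. Yet these drugs are nonspecific and can depolarize cells. Suppose one halves g while widening the driving force from 5 to 15 mV. Entry then grows by half.

Bringing external chloride near the internal level moves ECl toward zero, removing the inward drive at rest. A rise due to influx should therefore vanish, while one due to acid or optics should remain. Monitor pH, because substitution may change it.

The equation also requires Vm to exceed ECl, so measure both with gramicidin patches in sister cultures, with and without drug. Direct causal evidence is sparse, and fixing voltage during treatment would test it.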